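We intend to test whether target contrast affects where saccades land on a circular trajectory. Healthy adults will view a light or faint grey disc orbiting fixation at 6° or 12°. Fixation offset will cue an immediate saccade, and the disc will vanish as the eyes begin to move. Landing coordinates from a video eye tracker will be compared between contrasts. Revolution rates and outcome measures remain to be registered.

Rates near the attentional tracking limit would cost nearly half the saccade amplitude at 12°, and much slower targets are still undershot. As undershoot appears to follow linear speed, our provisional ceiling is 20°/s: 0.53 revolutions per second at 6° and 0.26 at 12°. We will pilot around it against intermixed stationary trials, matching the radii once for linear speed and once for rate. One ceiling will stand if gain (amplitude/radius) is acceptable and agrees at matched linear speed; otherwise each radius gets its own. Short saccades will be retained. Direction, which the ceiling leaves unprotected, will be analysed separately.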